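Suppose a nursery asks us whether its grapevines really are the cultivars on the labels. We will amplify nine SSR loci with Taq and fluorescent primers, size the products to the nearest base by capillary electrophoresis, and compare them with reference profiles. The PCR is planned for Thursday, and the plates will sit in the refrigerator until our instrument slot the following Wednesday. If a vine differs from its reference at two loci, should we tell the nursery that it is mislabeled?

A hasty report could condemn a correctly labeled vine for a change that happened in the plate. Taq stays active after cycling. In the Y43CS human Y-STR kit, this produces a peak about one base too long, which grows even at 4°C. At room temperature it replaces susceptible alleles within days, so you see one clean peak of the wrong size. Denaturing again won't undo it.

Our grape markers may or may not behave that way, so here is how we find out. Run one control PCR immediately. Stabilize one aliquot straight after cycling, leave another untreated for the six refrigerated days plus any bench time, and run them together. If neither changes, that storage is adequate. If only the untreated aliquot gains a longer peak, it isn't.

To stabilize, freeze at −20°C, add EDTA to about 3 mM, or add three volumes of formamide. These work whether Taq is adding a second untemplated base, the favored explanation, or just completing ordinary A-tailing. With our check still ahead of us, Thursday's plates go directly into the freezer.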